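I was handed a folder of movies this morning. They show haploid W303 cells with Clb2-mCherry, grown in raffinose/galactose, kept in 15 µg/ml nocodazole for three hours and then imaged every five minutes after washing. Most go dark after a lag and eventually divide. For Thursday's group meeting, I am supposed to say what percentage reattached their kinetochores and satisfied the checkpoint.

These cells go dark because APC/C turns on, which can happen either after the last attachment or through slippage before it. Washing doesn't remove the second route. It may even encourage it, if the arrest weakens as unattached kinetochores become scarce. Under these conditions I should expect over half of the complete degraders to start with Mad2 still localized. Neither the lag nor the later division rules that out.

So Thursday's plot will say "onset of Clb2 degradation (APC/C activation)", and I'll explain that attachment is unknown and slippage may predominate.

To get the requested percentage, I need new movies that include Mad2-GFP and begin in G1, with about eleven planes 0.3 µm apart. I'll find onset in the smoothed, background-subtracted Clb2 average of mother plus bud. Arrested cells and those losing under half their signal within 90 minutes get their own categories.

My Mad2 index will be each cell's brightest value after deconvolution, maximum projection and Laplacian-of-Gaussian filtering. Only cells below 1.1 times the G1 maximum at onset count as satisfied. I'll vary that cutoff and, since Mad2 is only a proxy, also follow a marked chromosome through division.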